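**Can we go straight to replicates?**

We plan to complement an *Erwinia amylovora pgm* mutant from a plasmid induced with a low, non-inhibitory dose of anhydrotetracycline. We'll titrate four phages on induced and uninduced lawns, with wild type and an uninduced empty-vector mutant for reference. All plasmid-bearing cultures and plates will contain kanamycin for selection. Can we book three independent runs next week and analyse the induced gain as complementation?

**Best answer**

Plasmid loss is what people usually ask about, and your continuous selection covers it.

What caught my eye is that expression arrives together with its trigger, and a trigger that affects the phenotype biases every replicate alike. In fly larvae, for instance, the Gal4 protein used to turn on genes in muscle reduces responses to transmitter on its own.

The version of this that troubles *pgm* work depends on feeding a sugar to cells with broken sugar metabolism. Arabinose alone restores infection by some phages, and the gene gets the credit. Anhydrotetracycline isn't a sugar, and using such an inducer is a standard way around that problem.

Book the runs, starting each from a separate colony. For each phage, divide titers by the wild-type titer on the same medium, and compare the log ratios across runs.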